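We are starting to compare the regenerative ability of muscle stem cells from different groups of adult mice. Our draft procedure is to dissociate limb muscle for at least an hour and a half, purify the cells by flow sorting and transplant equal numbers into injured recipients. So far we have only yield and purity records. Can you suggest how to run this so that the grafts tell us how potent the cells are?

Taken at face value, a weak graft would be blamed on the donor when the dissociation may be responsible. Time in warm enzymes engages p38 and JNK and leaves cells less able to survive and engraft. Matching cell numbers does not remove that injury.

Treat every group the same way. On the day, supplement your solutions to 10 µM SB202190 and 2.5 µM SP600125, covering digestion, holding, lysis, antibody staining, sorting and collection. Harvest and wash in 1 µM and 0.25 µM respectively, so that protection never lapses.

Next, cut the incubation at 37 °C to roughly 40 minutes. At the midpoint, remove the cells already in suspension to holding buffer on ice, and finish the residue in new enzyme mix. Extend this only if a time course shows that you must.

Support for better engraftment rests on few animals, so verify the preparation before committing recipients. Relative to DMSO controls, look for brighter CD34, improved viability, more Pax7 and Calcr transcripts, and less Myod1 and Cdkn1a.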